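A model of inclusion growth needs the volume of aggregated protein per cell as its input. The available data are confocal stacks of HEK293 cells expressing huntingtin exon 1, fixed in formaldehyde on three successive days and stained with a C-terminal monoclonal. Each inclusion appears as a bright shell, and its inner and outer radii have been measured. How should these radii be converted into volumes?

Subtracting the inner sphere assumes that darkness means absence. But signal requires protein, antibody access and an available epitope, so darkness could reflect any of the three. To separate them, keep the inclusion constant and change the epitope. Co-stain, without retrieval, with a proline-repeat antibody from another host species, since these can fill inclusions that C-terminal clones only outline.

If the center lights up, protein is present and IgG can enter, which points to differing epitope availability. Then use the whole volume, 4πR³/3, with R the outer radius. If it stays dark, the interior remains unresolved, so try other clones.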